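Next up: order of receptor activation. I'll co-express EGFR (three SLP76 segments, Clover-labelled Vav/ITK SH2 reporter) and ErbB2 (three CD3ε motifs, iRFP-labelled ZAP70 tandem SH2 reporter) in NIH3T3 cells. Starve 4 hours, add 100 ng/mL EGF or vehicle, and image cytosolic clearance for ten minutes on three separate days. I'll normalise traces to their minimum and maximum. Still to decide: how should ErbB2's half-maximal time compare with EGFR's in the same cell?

Half-times from normalised traces work best for a ligand-binding receptor that starts quiet and rises to a clear plateau. EGFR fits that description, whereas ErbB2 binds no ligand and can signal basally when overexpressed. Basal activity would have to consume most of the available reporter to obscure the response. At moderate expression, ample EGF-induced clearance should remain, although flat traces must be excluded before scaling stretches their noise.

The comparison also assumes that both reporters follow phosphorylation promptly. Different motifs and SH2 domains need not have identical kinetics, but binding and diffusion take seconds, so they are unlikely to reverse a lag of tens of seconds. Reporter depletion can advance an apparent half-time, making swapped tags worthwhile if the gap is small or its exact size matters.

EGF at 100 ng/mL rapidly occupies EGFR, which can form active homodimers immediately. ErbB2 must recruit an occupied EGFR while competing with those homodimers, so its phosphorylation should accumulate more gradually.

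ErbB2 should therefore reach half-maximum later than EGFR in the same cell. Rough expectations are under a minute for EGFR, with ErbB2 trailing by tens of seconds to a couple of minutes, depending on expression. Imaging every five to ten seconds should resolve that order.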